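Force-field benchmarks are meant to identify which description of atomic interactions best reproduces real protein structures. Rerunning one protein can make a winner seem certain, although differences between proteins may outweigh those between force fields. In general, replication below the level where variation enters produces false confidence.

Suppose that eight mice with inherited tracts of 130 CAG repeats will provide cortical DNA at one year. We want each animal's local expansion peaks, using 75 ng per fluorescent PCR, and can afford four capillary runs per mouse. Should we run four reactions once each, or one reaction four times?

The designs repeat different stages, and any stage performed only once drops out of the error estimate. Four injections resemble four simulations of the same protein. They would faithfully reproduce any accident of amplification, which could then be mistaken for a population of cells.

Choose four reactions. Although each receives about 10,000 genomes, the expanded region's local peaks differ in position and height among PCRs. The evidence is narrow, and low numbers of amplifying templates are only a possible explanation. Normalize the four traces by area, fit and match their peaks, and report means, standard deviations and detection out of four. Flag any peak that appears erratically or vanishes on averaging.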